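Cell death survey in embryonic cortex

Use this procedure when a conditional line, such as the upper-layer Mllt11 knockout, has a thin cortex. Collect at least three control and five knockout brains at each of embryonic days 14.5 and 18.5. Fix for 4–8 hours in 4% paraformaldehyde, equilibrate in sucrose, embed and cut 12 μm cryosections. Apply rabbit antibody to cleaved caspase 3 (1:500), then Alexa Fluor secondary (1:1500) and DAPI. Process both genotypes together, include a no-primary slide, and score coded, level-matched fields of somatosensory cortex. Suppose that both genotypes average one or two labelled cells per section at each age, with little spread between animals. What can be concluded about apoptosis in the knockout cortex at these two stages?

With counts this low, it is fair to ask whether the stain is missing dying cells. A detection failure would affect both genotypes, but it would not cancel harmlessly, since it could flatten a real difference, and your no-primary slide tests only background. However, brief paraformaldehyde fixation and cryosections suit this antibody, and one or two cells per section is about what normal embryonic cortex gives. Provided those cells have condensed or fragmented nuclei by DAPI, they act as an internal positive control. To hide an excess, staining would have to fail preferentially in the knockout, which is unlikely in tissue processed together.

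The other difference between your groups is the amount of tissue. A thinner cortex may contain fewer cells per section, so equal counts could mean a somewhat higher death rate. If it had 20% fewer cells, for example, the rate would be 25% higher, which is only a fraction of a cell per section. Concealing a severalfold rise would take a drastic loss of tissue, and expressing counts per DAPI nucleus deals with this easily.

You can conclude that apoptosis, as marked by cleaved caspase 3, is low and not detectably increased in knockout somatosensory cortex at E14.5 or E18.5. That argues against substantial ongoing apoptosis as the cause of thinning at these stages. Because dying cells are cleared within hours, the result does not cover a burst at another age, but it makes neuron production, migration and neurite growth sensible things to examine next.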